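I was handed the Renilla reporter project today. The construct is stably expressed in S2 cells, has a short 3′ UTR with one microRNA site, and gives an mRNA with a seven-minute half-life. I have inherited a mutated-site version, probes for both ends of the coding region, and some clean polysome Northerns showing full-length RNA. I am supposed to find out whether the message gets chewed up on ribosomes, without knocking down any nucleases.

My instinct is to keep expression high and expose for longer. But continuing transcription keeps topping up the very band that overwhelms the fragments. What I need is a larger share of molecules caught partway through decay, so I should stop making new ones before I freeze the ribosomes.

How long can I afford? Survival goes as 2^(−t/7), with t in minutes, so seven minutes leaves half and twenty-eight leaves a sixteenth. I'll start with seven.

I'll add actinomycin D to 5 µg/mL, follow seven minutes later with emetine to 100 µg/mL in the same flask, and harvest ten minutes after that. Then I'll run 15–40% gradients and look for shorter polysomal species that light up only with the 3′ probe.

That timing isn't widely tested, so I'll include a three-minute gap and emetine alone. I also need to see that actinomycin D leaves the absorbance trace alone, that harringtonine in place of emetine moves the RNA to lighter fractions, and that the mutant gives far fewer fragments. I mustn't calculate decay rates from bands I have deliberately enriched.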